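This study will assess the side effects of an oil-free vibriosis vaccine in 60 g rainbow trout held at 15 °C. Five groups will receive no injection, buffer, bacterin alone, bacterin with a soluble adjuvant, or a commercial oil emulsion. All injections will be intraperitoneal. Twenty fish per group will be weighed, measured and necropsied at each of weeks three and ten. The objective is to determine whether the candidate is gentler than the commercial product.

Pigmentation and adhesions will be separate primary outcomes, each graded 0 (none), 1 (single), 2 (moderate) or 3 (extensive). Inspection will include the fat underlying the injection site. Speilberg scores will also be recorded, but alone they could flatter the candidate: they admit pigment only at grades 5–6, whereas trout given plain bacterin can develop it without adhesions.

Because every score omits fluid and fibrin, distension will be noted before incision, with fluid and vaccine residue logged separately. Injection site, anterior kidney, spleen, liver and heart will be fixed regardless of appearance. Sections will receive hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue for fibrin.

Each score will be compared among groups within each week by Kruskal–Wallis and Dunn's tests. All findings will be reported as affected/examined, and histology will be interpreted against concurrent controls.

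Prior evidence on frequency and timing is sparse, so neither will be assumed. Intravascular fibrin will be described as suggesting thrombosis, with a vaccine cause regarded as unproven.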